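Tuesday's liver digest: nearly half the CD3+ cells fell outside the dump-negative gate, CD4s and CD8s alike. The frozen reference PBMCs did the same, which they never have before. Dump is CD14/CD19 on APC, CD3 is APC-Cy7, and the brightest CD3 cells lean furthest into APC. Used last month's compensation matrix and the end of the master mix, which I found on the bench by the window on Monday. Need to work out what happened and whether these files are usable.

The CD3 APC-Cy7 has almost certainly degraded in the mix left by the window. Light-damaged tandem emits in APC, so the brightest CD3 cells look the most dump-positive, and last month's matrix can't account for it. The reference PBMCs doing the same rules out the digest.

1. To confirm it, I'll stain reference PBMCs with any leftover mix, fresh mix and stock CD3 alone. If only the old mix leans, that settles it. If all three do, either the stock has degraded or the matrix no longer fits, so I'll check instrument QC and try another vial.

2. To rescue the files, I'll increase the APC-Cy7 into APC correction in a copy of the matrix until Tuesday's reference T cells sit level, then apply that to the liver. A fresh single stain won't match the damaged dye.

3. If the spread is still too wide, I'll drop the dump and gate live singlets on lymphocyte scatter, CD3 and CD4/CD8, backgating for myeloid contamination.

Subset percentages are probably usable, flagged as reanalysed, provided the reference matches its earlier runs. I won't trust intensities or dim markers, and I'll check any other tandems, especially PE-Cy7 into PE. The next run gets fresh mix, kept cold and dark, and same-day compensation controls.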